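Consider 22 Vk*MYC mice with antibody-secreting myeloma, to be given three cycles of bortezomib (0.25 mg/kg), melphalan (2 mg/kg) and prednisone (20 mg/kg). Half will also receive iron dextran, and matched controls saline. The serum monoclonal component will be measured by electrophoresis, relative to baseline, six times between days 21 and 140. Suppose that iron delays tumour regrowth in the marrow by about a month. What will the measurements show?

The monoclonal band has to pass from plasma cells into serum and then onto the gel, so I'd check whether iron could separate it from tumour burden along the way. Iron or bortezomib might reduce secretion per surviving cell, but mimicking or hiding a month's delay would require a large effect persisting well beyond treatment. That is unlikely in this strongly secreting tumour.

Once secreted, mouse IgG has a half-life of roughly a week or less. This smooths and delays the initial fall, but applies to both groups and is short against your follow-up. Iron dextran can discolour serum soon after dosing, yet macrophages clear it over days, so it is unlikely to distort a stained immunoglobulin band during relapse. Expressing each value relative to baseline also removes much of the difference in secretion between clones.

You should see the monoclonal component fall in both groups, then rebound about a month later in the iron-treated mice, which will have lower values at the intervening bleeds. With samples roughly 24 days apart, that means a shift of about one or two sampling points, provided regrowth occurs within the 140 days. The measurements should reflect the marrow delay faithfully, though they will time it only coarsely.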